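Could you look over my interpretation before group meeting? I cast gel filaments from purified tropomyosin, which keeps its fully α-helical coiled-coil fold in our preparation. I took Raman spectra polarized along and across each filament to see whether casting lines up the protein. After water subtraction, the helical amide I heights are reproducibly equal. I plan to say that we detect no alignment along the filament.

Equal heights can arise when helices lack a preferred direction, or when aligned α- and 3₁-helices contribute opposite amide I polarizations that cancel. The second explanation requires both types, as can occur in silk, and would call for checking other helical bands. Your tropomyosin has only α-helices, so your reading holds.

Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from your existing heights, and give its uncertainty across filaments. Perfect axial alignment would yield about +0.7. With your value near zero, go ahead and report no detectable axial alignment.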